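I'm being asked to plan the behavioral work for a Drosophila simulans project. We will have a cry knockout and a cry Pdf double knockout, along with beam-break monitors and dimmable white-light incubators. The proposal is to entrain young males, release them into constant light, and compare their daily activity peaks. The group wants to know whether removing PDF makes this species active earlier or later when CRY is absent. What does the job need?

Most people would start with one run at the usual lamp setting and subtract the mean peak times. But in D. melanogaster lacking both CRY and PDF, phase in constant light depends on intensity, enough to turn a delay into an apparent advance, while cry controls scarcely move. That isn't established for simulans, so I'll check before naming a direction.

1. I'll match genetic backgrounds, so that stock differences aren't mistaken for an effect of PDF.
2. Most importantly, I'll run both genotypes side by side at 30 and 1,000 lux, measuring lux and irradiance where the tubes sit. Each genotype and intensity gets about 30 young males at 25°C.
3. I'll entrain for five or six days in 12:12 light-dark, then record nine days of constant light.
4. I'll fit a cosine to each fly's activity on day two and take its peak. Reading early protects me if the double-mutant rhythms fade.
5. I'll plot the peaks around a 24-hour circle. Clustered groups get a circular mean, and scattered groups get no phase.
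6. At each intensity, I'll subtract the control mean from the mutant mean and wrap it as ((difference + 12) mod 24) − 12. Positive means later and negative means earlier. Near twelve hours, I won't assign a direction.
7. I'll score rhythmicity and period over days three to nine and report those alongside phase.

I'll describe the outcome as activity timing. If the group wants a statement about the clock, I'll first measure PER amplitude and its nuclear versus cytoplasmic location in pacemaker neurons across the cycle.

The two intensities then decide my next move. If the genotype difference holds, I'll give its direction for that range. If it changes, I'll add levels such as 100 and 300 lux and report the difference at each.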